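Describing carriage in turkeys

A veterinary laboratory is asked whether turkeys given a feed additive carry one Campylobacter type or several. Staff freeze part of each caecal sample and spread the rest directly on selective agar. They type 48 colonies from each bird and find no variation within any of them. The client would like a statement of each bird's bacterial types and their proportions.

The colonies that can be picked are not necessarily representative of what grows on a plate. In chickens, they often omit a co-dominant Campylobacter type and may all belong to a minority. Turkeys need their own check, but 48 matches cannot be assumed to establish dominance or limit other types, even culturable ones.

Sequence porA amplicons deeply from the frozen material and from a sweep of the entire plate, confluent zones included. The former estimates proportions, and the latter shows culturability. Until then, report one type detected, with other abundant types not excluded.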